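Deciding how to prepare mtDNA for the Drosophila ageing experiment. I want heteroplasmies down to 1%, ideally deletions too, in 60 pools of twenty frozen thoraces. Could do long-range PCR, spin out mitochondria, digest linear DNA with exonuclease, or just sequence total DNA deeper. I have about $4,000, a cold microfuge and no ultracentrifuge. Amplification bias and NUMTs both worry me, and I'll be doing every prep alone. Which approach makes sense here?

I would sequence total DNA. Thorax is rich in mitochondria, D. melanogaster has few NUMTs, and skipping enrichment avoids its biases while keeping 60 preps manageable alone.

1. Pilot four pools spanning young and old flies. Grind thoroughly, digest with proteinase K at 56°C for one to three hours, treat with RNase and purify on columns. Check that the Qubit yield suits a PCR-free library, typically 100 ng or more.

2. Sequence 150-base paired reads with unique dual indexes, since index hopping can mimic heteroplasmy. Include a 1% mixture of two known haplotypes and a duplicate library to test your detection limit.

3. Aim for 3,000 to 5,000× after deduplication, giving 30 to 50 reads for a 1% variant. That takes up to 100 Mb of mitochondrial sequence, or 2 Gb per pool if 5% of reads are mitochondrial and 10 Gb at 1%.

4. Get quotes before scaling up. You have about $65 per pool, and libraries may take most of it. Extract in batches of twelve with ages mixed.

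5. Map to the nuclear and mitochondrial genomes together, require support on both strands, and mask the AT-rich control region. Call deletions from split reads, because a 1% coverage dip is invisible.

If the mitochondrial fraction makes sequencing too expensive, my fallback would be crude enrichment in your microfuge: 1,000, 6,000 and 13,000 × g for ten minutes each at 4°C, carrying the supernatant forward and extracting the last pellet. The middle spin removes nuclear material that can survive the first. The best force may differ in flies, so tune it by mitochondrial and nuclear qPCR on the last two pellets, and check that enough DNA remains for a library. Expect variable recovery from frozen tissue. Exonuclease V is useful if NUMTs prove troublesome, but also destroys broken mtDNA, which could differ with age. Long-range PCR is economical for point variants alone, but favours deleted molecules and distorts their frequencies.

Bear in mind that 1% of a twenty-fly pool equals about 20% in one fly. Most new somatic mutations will be far rarer, so if those are your target, spend the money on duplex sequencing of fewer pools.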